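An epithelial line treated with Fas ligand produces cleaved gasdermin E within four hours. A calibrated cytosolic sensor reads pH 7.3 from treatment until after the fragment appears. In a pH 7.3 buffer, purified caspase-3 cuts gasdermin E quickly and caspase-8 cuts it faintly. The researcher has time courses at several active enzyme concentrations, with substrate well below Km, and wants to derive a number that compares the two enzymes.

Band intensities reflect a rate constant under the buffer's conditions. With active enzyme E, substrate S disappears as dS/dt = −(kcat/Km) × E × S. Integration gives the cleaved fraction f = 1 − exp[−(kcat/Km) × E × t], so kcat/Km = −ln(1 − f)/(E × t).

A neutral-buffer value can mislead when cells acidify, where limited evidence suggests that caspase-8 cuts the shared Asp270 site better and bypasses caspase-3. These cells stay at 7.3, matching the buffer. Therefore, fit the existing time courses and report the ratio of the two constants at pH 7.3.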